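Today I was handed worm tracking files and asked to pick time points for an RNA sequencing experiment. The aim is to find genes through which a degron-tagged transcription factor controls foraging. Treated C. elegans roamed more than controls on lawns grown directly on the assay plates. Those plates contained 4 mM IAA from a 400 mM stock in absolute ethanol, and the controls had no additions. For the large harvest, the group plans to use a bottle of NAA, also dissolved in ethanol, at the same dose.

My time points will only be useful if the roaming comes from losing the protein. Sparse food changes both foraging and transcription, and 4 mM IAA can thin a lawn. I cannot count on NAA in ethanol to repair that, since bacteria seem to fare better on aqueous K-NAA than on either free acid. That rests on little evidence, so I will look at identically seeded plates myself.

The controls also lacked solvent. Multiplying stock ethanol by the dilution gives 100% × 4 / 400 = 1% in the treated agar.

Before booking the sequencer, I will track tagged and untagged animals on four media: plain agar, 1 mM K-NAA, 0.25% ethanol, and 1 mM IAA from the existing stock. I want both auxins because their phenotypes can disagree, with no consistent winner. If lawns are uneven, every plate gets the same amount of concentrated bacteria.

I will also measure the factor in its own cells at 0, 30, 60 and 120 minutes, increasing the dose only if too much remains. Then I can schedule harvests around confirmed depletion and tag-dependent roaming.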